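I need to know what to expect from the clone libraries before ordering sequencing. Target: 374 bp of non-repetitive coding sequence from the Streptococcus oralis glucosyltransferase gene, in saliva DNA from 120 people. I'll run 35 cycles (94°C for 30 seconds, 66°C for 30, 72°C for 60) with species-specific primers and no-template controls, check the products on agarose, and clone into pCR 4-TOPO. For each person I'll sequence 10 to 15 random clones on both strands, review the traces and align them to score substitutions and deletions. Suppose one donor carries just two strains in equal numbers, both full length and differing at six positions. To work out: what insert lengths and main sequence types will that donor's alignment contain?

Expect 374 bp inserts falling into two main sequence types that differ at the six positions, in roughly equal numbers and without alignment gaps.

Both templates have the same length and nearly the same sequence, so they should amplify and clone similarly. Sampling could easily give a 7:3 split, but the chance of missing either strain in ten clones is only about 0.2%.

Could PCR create a shorter type, such as a 320 bp insert with an in-frame 54-base deletion? Such jumps generally need direct repeats or a strong hairpin that lets the polymerase skip sequence. This target is non-repetitive, and 60 seconds is ample extension time, so a deletion class is not expected.

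After 35 cycles, some clones will carry isolated polymerase substitutions, and an occasional chimera may combine the two strains' alleles. Both will be full length. Sequencing both strands confirms what was cloned, including these errors, so count the two recurring six-site patterns as the donor's strains.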